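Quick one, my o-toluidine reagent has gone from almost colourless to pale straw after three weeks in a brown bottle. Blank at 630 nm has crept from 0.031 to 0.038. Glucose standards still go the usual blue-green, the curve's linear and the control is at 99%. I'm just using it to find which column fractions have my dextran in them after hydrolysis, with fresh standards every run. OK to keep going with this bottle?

Yes, keep using it. A pale straw tint is normal as o-toluidine oxidises slightly, and a blank rise of 0.007 is trivial with a linear curve and a 99% control. Your fresh standards cover any small drift, especially for locating dextran fractions.

Keep the bottle tightly capped and in the dark, and jot down the blank and slope each run. Replace it if it turns properly amber or brown, the blank starts climbing quickly, or the slope or control falls outside your usual range.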